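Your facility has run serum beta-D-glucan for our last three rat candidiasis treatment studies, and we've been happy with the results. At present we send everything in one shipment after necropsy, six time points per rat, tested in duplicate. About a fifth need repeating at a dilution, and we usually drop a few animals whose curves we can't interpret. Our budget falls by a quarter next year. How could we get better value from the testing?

I'd cut to four time points per rat and predilute the samples likely to run high. Four points in duplicate uses a third fewer wells, which should cover your budget cut if charges follow well use.

- Choose the time points by reanalyzing your three studies with only pretreatment, early, middle and final samples. If the conclusions hold, bank the other two at -80°C for resolving odd curves.
- Use the old results to set starting dilutions by group and day. Repeats probably cluster in controls and around peak infection, and predilution should prevent many of them.
- Ship everything together, but have us test the pretreatment and final samples first. You can then skip the middle samples from rats that were never infected, using a pretreatment criterion set in advance.
- Review the dropped animals, since each wastes a whole series and excluding them can bias the result. Isolated spikes suggest glucan from gauze or collection supplies, so use glucan-free tubes and include a collection blank.

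If you need all six points, single wells are the alternative, provided your old duplicates agree closely. Keep duplicates for the primary endpoint. I'd cut animal numbers last, because rats usually vary more than wells.

Send us the group assignments and the list of dropped animals, and we can work out dilutions and full plate layouts before quoting.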